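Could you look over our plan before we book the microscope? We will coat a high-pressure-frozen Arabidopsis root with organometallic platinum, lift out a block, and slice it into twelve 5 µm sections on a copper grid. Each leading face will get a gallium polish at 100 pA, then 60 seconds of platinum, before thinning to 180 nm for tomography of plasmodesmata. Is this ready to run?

Follow the polishing beam on its way in. It crosses one surface in order to smooth another. When that entry surface is unprotected, its irregularities probably get carved down the face as grooves, and a later coating inherits them.

Your beam enters through the section tops, which are freshly cut and carry none of the block's platinum. Even at 100 pA, you could end up with a gappy front coat and curtains, the thickness streaks that would obscure your plasmodesmata.

I would add a cap before polishing. Once all twelve sections are attached, set the grid perpendicular to the gas injector and coat the tops for about 20 seconds. Turn it perpendicular to the ion beam and polish through the cap at 30 kV, where 1 nA is gentle enough. Then return to about 10° for your 60-second face coat.

Other labs have had mixed results, so try one section first. Its face should be free of grooves before coating, and its platinum band should look continuous by cryo-TEM.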